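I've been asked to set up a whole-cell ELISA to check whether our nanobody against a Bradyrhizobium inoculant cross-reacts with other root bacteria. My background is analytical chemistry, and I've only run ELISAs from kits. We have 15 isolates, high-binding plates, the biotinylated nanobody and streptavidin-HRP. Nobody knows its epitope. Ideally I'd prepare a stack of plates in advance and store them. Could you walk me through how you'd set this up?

I'd use cells dried onto plates, but compare them with fresh cells before making the stack, since drying or fixation could damage your unknown epitope.

1. Grow the isolates and inoculant to a similar growth phase, in the same medium where possible. Wash twice in PBS and adjust to an OD600 of about 0.2. Keep EDTA out of your buffers, since it releases lipopolysaccharide from Gram-negative bacteria such as Bradyrhizobium and could take the epitope with it.
2. Add 100 µL per well in triplicate and dry at 30 to 37 °C overnight. For the pilot, also coat fresh cells overnight at 4 °C without drying. Include the inoculant and all 15 isolates, even expected negatives, because a treatment can spare one species' surface and disrupt another's.
3. Wash, then block for an hour with 200 µL of 2% BSA in PBS. Avoid milk, which contains biotin.
4. Add 100 µL of nanobody in blocker for an hour. Titrate from about 0.001 to 10 µg/mL on the inoculant first, then screen at a just-saturating concentration and tenfold higher to catch weak binding.
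5. Wash gently four times with PBS containing 0.05% Tween 20. Add streptavidin-HRP at the supplier's dilution for 30 minutes, then wash five times.
6. Develop with 100 µL of TMB for about ten minutes, stop with an equal volume of 0.5 M sulfuric acid, and read at 450 nm.

Every plate needs the inoculant and uncoated wells. Give each isolate its own no-nanobody blank, because bacterial biotin and peroxidases can generate signal, and ideally an irrelevant biotinylated nanobody control. Report blank-corrected signal as a percentage of the inoculant's, using three independent cultures.

The main trap is that an isolate that washes off looks like a true negative, so check retention in spare wells with crystal violet. For poor stickers, or if drying destroys binding, assay cells in suspension and wash by centrifugation. Confirm any cross-reactions that way too. An isolate that binds only when fresh still counts as cross-reactive.

If the pilot works, store your dried plates sealed with desiccant at 4 °C. Start with a month's supply, and extend that if the inoculant's titration curve holds steady.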